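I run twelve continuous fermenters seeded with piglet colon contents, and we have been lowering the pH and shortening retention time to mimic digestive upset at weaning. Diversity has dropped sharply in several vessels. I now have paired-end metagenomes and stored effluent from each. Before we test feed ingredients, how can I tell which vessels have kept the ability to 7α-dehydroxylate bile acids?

Most people would first search for baiCD, then seek reassurance from baiA, baiB, baiF and baiH. Yet all five can remain after producers wash out, probably because surviving bacteria carry related enzymes.

Make baiE your deciding gene. Search all eight Bai proteins with decoy homologs, using references from Clostridium scindens, uncultured Oscillospiraceae, Dorea sp. AM58-8, Eubacterium sp. c-25 and any pig-derived complete operons available. Begin with 80% identity over 30 residues and two independent fragments per gene. If you suspect missed carriers, expand that collection, since relaxing the match alone can pick up baiE look-alikes outside the operon.

Compare vessels gene by gene. Those with baiE plus baiG or baiI pass, and those lacking all three fail, provided sequencing was deep enough. Review alignments for the rest, and keep a convincing baiE result even without its partners, which some producers lack.

This approach has only slight support, from human stool, so check effluent from passing, failing and ambiguous vessels for dehydroxylated products such as lithocholic acid, provided your medium supplies the precursors.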